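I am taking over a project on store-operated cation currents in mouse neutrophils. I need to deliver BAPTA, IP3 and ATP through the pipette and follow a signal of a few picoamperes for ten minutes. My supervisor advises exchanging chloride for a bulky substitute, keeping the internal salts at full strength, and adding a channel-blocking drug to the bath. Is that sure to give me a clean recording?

Without those precautions, I would be recording the "swelling-activated" anion current on top of my signal. In chloride it climbs to at least tens of picoamperes around +100 mV within five minutes, even with the bath 10 mOsm hypertonic.

So yes, the advice will cut the contamination. Gluconate permeates only about a sixth as well as chloride, and normal ionic strength avoids boosting the current. Neither abolishes it, hence the blocker, NPPB. It inhibits the current in chloride, but its use in gluconate is working practice that hasn't had a controlled comparison. I can find out whether the result is clean enough on my rig.

1. I'll substitute gluconate for the bath chloride and most of the pipette chloride.

2. I'll hold internal ionic strength at 154 mM, since a third of that gives around four times the current.

3. For background recordings, I'll replace permeant cations with NMDG, preserving osmolarity and ionic strength. I'll suppress proton current with 100 µM free zinc, adding enough to cover binding by gluconate.

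4. I'll follow several cells at my test voltages from break-in through all ten minutes. Growth here reveals contamination, though it doesn't tell me the source.

5. If the growth is negligible beside a few picoamperes, I can omit the drug. Otherwise, I'll compare 100 µM bath NPPB with vehicle and see whether it removes the added current.

6. With permeant cations restored and zinc left out, I'll confirm that NPPB spares the store-operated current itself.

If the drug fails either test, I'll move to amphotericin perforated patch, where the anion current essentially never develops without swelling. That would mean emptying stores with bath thapsigargin and watching for spontaneous NADPH oxidase current. If it passes both, I'll run the project in gluconate with 100 µM NPPB.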